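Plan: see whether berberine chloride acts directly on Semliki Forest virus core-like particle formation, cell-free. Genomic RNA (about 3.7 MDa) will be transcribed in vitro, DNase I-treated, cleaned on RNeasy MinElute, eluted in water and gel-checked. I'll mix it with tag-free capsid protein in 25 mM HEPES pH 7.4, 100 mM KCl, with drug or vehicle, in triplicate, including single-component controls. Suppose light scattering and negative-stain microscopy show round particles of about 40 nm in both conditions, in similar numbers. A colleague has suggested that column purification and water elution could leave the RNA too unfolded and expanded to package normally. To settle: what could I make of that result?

I'll start with what water does to this RNA. At about 3.7 MDa it is roughly 11,500 nucleotides long, and with few counterions its phosphates repel one another, so it will be expanded when it leaves the column. For that to matter, though, it would have to stay that way in the assembly mixture. In 100 mM KCl the charge is screened, and local secondary structure reforms within seconds or less. I wouldn't expect it to recover the exact fold it has in a cell, but alphavirus capsid protein doesn't need that. Its basic N-terminal region binds and condenses nucleic acid, and it forms cores on quite varied substrates.

The supposed result also tests my colleague's idea. If the RNA couldn't be packaged, the vehicle sample should show few particles, or irregular aggregates. Round particles of about 40 nm are what I'd expect of cores, and provided they are absent with protein or RNA alone, they show that this RNA supports assembly.

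I also wonder whether I could miss a drug effect. Negative-stain counts are only roughly quantitative, and an endpoint can hide a change in rate. But a substantial block should reduce both scattering and particle numbers, and gross misassembly should change their size or shape. Agreement between the two methods makes either unlikely, although subtle changes in stability or internal organisation could escape me.

I would therefore take the result at face value: at the concentration tested, berberine does not detectably prevent core-like particle formation from capsid protein and genomic RNA, or grossly alter the product. The purification gives me no reason to discount that or to add a refolding step. It argues against a direct block of basic core assembly, while leaving open effects in cells on host factors, selective genome packaging, envelopment or infectivity.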